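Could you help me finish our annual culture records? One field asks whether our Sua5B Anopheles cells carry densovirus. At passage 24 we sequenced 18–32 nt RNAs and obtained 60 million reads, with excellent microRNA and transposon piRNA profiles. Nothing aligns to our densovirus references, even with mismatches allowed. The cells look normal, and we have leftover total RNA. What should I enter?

For now, enter "undetermined; no viral small RNAs detected." Your library is sound, but densovirus can persist without leaving detectable siRNAs, piRNAs or breakdown fragments. This can happen even in a line whose other stocks produce abundant viral piRNAs. Nobody has established how common it is, and sequencing further would not settle your case.

Your leftover RNA lets you ask directly.

1. Set aside one untreated aliquot, digest another with DNase and digest a third with RNase.
2. Reverse-transcribe with random primers, keeping matched tubes without the enzyme.
3. Amplify two separate densoviral regions and host S7, including a known positive and a blank.
4. Attribute enzyme-dependent bands remaining after DNase to transcripts, and bands remaining after RNase to DNA.
5. Confirm that the regions agree. If they differ, test additional ones, because an integrated viral fragment can also amplify.

A confirmed positive changes the entry to "infected; no viral small RNAs detected." You can write "virus not detected" if the viral reactions are negative and the controls behave.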